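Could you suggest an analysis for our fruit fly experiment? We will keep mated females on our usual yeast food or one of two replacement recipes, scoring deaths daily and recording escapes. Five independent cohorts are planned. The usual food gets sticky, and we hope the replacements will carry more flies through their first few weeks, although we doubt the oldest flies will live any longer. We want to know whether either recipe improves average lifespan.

You expect an early benefit, so prespecify the generalized Wilcoxon test, which emphasizes early deaths. The customary logrank test weights all death times equally, allowing late deaths to dilute a real gain in mean lifespan.

1. Check the timing in a pilot, because this advice rests on worm diets and may not transfer to flies. If the effect is proportional or late, prespecify logrank instead.
2. Run all foods in parallel in every cohort, censoring escapes.
3. Compare each replacement with the control using R's survival package: `survdiff(Surv(day, dead) ~ recipe + strata(cohort), data = pair, rho = 1)`. Correct for two comparisons.
4. Report logrank (`rho = 0`) too, keeping your primary test whichever p-value is smaller.
5. Give the difference in Kaplan-Meier mean lifespan, its confidence interval, and the ages at 75% mortality.
6. Calculate daily mortality as −ln(1 − deaths/number at risk), average across cohorts, and plot it against age on a log scale.

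If the lines repeatedly separate early and then converge, describe the benefit as reduced early mortality.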